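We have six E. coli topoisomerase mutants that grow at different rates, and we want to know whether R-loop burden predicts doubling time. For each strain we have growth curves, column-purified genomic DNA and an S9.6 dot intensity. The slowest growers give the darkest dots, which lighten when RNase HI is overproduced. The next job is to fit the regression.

First derive the predictor. S9.6 sees hybrids (H) and double-stranded RNA that escaped RNase A (D), so intensity is roughly H + D + background. D can itself rise in R-loop-prone cells and fall with extra RNase HI, producing both your correlation and your rescue.

Split each preparation equally. Digesting one half with RNase III leaves H + background. Digesting the other with RNase III plus RNase H leaves background, which should be almost nothing. The first reading minus the second therefore estimates H. Regress doubling time on that semiquantitative difference, calculated separately for each strain.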